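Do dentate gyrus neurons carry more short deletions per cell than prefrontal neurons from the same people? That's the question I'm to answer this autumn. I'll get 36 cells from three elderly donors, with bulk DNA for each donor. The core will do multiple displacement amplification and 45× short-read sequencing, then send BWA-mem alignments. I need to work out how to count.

Before trusting any count, I want to know how much I can see. Phasing against an adjacent heterozygous SNP will weed out chimeras, but letting a single contrary read veto a call, though fine for base substitutions, leaves only about 70% of phaseable inherited deletions. I have no firm equivalent for somatic events, so any correction I base on that is an assumption.

First job: take three cells per region and see how many phaseable bulk deletions come back. Then rerun, forgiving one reference-like read on the deleted copy while requiring the intact copy to be free of deletion reads. Recovery should climb to around 85%.

The catch is extra false calls, and a few badly amplified cells could then pass for a regional effect. For each cell I'll fit candidate rate against read support as a constant plus a decaying exponential, and take the lowest cutoff with estimated false discoveries under 10%. A fixed cutoff might do just as well. Cells without decay or convergence go out.

I'll keep the veto only if it loses little. Given a substantial gain, both regions get the forgiving rule and per-cell cutoffs.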